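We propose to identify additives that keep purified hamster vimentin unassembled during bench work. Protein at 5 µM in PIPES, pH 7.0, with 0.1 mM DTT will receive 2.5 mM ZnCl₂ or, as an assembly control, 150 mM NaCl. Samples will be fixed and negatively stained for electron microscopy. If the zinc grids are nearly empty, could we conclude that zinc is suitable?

This inference treats absence from a collecting surface as absence from the sample. Where a treatment also changes attachment, the two come apart. In migration assays, cells that cross a membrane can drop off its underside before being counted, so a drug that loosens their grip seems to stop them crossing.

The grid is your membrane, and what goes uncounted is bundled vimentin. Zinc at this concentration produces large bundles, yet zinc-assembled vimentin can give sparse, irregular grids despite fixation, probably through poor adsorption or loss in washing. You would be adopting an inducer of assembly as a way to avoid it.

Please reserve electron microscopy for the NaCl control and observe the zinc reaction where it happens. Combine 5 µL each of 10 µM vimentin and 5 mM ZnCl₂ on a slide, cover, and keep it wet for 15 minutes. Without washing, look for fibres by differential interference contrast. Include zinc without protein, and verify the fibres by fluorescence with FITC-labelled vimentin mixed 1:4 with unlabelled.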